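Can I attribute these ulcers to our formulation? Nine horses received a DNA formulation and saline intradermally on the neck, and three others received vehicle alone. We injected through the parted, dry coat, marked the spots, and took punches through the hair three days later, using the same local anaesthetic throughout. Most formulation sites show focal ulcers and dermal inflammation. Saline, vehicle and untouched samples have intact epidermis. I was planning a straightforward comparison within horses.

Writing these ulcers off as procedural background would discard what looks like a real reaction. Such background is a concern when horse skin has been shaved and scrubbed with antiseptic a few days before biopsy. Microscopic ulcers can then persist under a normal appearance, affect controls and mask treatment effects. You injected and sampled through the coat, so that source of injury is absent, as your intact controls also indicate. Go ahead with your comparison.

1. Have someone code the slides so that the reader does not know the treatments. Examine a comparable amount of tissue from each site.

2. Record the presence and extent of ulceration, and give separate scores to the epidermis, papillary dermis and reticular dermis.

3. If you want to quantify the infiltrate, stain for calprotectin and take the mean number of positive myeloid cells over five random fields in each dermal layer. Epithelium takes this stain as well, so omit the epidermis and hair sheaths.

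4. Calculate formulation minus saline for each of the nine horses. Use a paired analysis suited to the outcome, such as a sign test for ordinal grades. The horse is the unit of replication, so do not count fields as independent observations.

5. Compare dermal counts at those horses' saline sites with the samples from the three vehicle-only animals. A systemic response could raise the saline counts and make the local difference look smaller, although three animals allow only a rough check.

6. Report how many horses developed ulcers, how extensive they were, and the paired differences with their uncertainty.

Your controls already account for the needle, the injected fluid and the anaesthetic. If blind reading confirms the pattern, attribute the ulcers to the formulation at this dose and sampling time. You have no need to repeat the experiment with different skin preparation.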